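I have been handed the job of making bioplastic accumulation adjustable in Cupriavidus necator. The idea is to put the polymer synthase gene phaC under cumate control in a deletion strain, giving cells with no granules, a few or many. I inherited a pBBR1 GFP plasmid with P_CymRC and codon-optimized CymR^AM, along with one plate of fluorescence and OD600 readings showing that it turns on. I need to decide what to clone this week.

The granule-free condition will be hardest, since a trace of synthase can keep making polymer. That makes simply swapping GFP for phaC a poor bet. CymR^AM gains sensitivity at a price: on pBBR1, S110G and A171V let more expression through without cumate and squeeze the adjustable range, even in E. coli. I have no need for sensitivity to tiny doses.

My first cloning job is therefore to restore Ser110 and Ala171. Fixing only 171 would leave a substitution that also causes leak. I will keep P_CymRC and the codon-optimized cassette, since that combination with wild-type residues should be tighter than either parent.

Next I will compare the revertant, the inherited circuit and the canonical circuit on the same backbone. The expected ranking comes only from E. coli and Burkholderia, so I must check it here, along with whether my host consumes cumate. If the order is unexpected, reciprocal residue swaps will help separate the protein from promoter and codon effects.

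For the titration, I will start with solvent alone and a few micromolar to about 200 µM, continuing upward if the signal has not leveled off. Expression is (fluorescence − blank fluorescence)/(OD600 − blank OD600). I want separate judgments of the baseline, the maximum and the span of intermediate doses.

Then phaC goes in. I will blot uninduced cells for the synthase and measure their polymer against the deletion strain carrying no phaC. An empty lane will not settle the matter, because undetectable enzyme can still make product. If too much polymer remains, I will try one chromosomal copy and measure again.

Before interpreting growth differences, I also need the empty circuit and the circuit-free backbone, each grown with and without cumate. The repressor can change the Burkholderia proteome by itself, so I cannot assume my uninduced cells are unperturbed.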